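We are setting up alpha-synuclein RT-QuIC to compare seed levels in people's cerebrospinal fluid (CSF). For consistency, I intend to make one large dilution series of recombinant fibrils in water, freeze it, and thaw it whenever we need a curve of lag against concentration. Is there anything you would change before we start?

Freeze single-use concentrate instead, and dilute it into seed-negative CSF for each run. A single freeze-thaw can shorten the lags of water dilutions, most strongly the weakest, and further cycles add to this, making your unknowns read low. CSF dilutions appear to escape the effect. This rests on one laboratory's work, so check zero, one and five cycles in both liquids.

Also add the same dose to water and to negative CSF from several people. Whether CSF speeds or slows seeding varies between laboratories, and donors differ, so comparisons between people will be rough.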